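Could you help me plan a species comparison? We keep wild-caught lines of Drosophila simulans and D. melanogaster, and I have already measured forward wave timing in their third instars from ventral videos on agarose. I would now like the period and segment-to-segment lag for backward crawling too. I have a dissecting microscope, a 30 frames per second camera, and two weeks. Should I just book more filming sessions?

Extra filming will mostly give you more forward crawling. D. melanogaster rarely backs up for more than two waves, and a poke acts only briefly. You need a stimulus that stays with the animal, so tie a single filament of dental floss around its thorax and leave it there.

1. Practice on melanogaster, where you can expect bouts of 3–10 backward waves. The best tension is not established, so try an overhand loop ahead of the first abdominal denticle band, indenting the body without cutting it.
2. Pilot the same tie on simulans. It may respond differently, so count usable bouts per larva before committing your two weeks.
3. Let each tied larva settle on 0.8% agarose for 30 seconds, then film ventrally for 1–2 minutes. Keep straight bouts of three or more waves.
4. Obtain each abdominal segment's phase from its coherence with A7 at A7's dominant frequency, f. The period is 1/f, and the delay is unwrapped phase in degrees divided by 360f. Regress the delays of significantly coherent segments on segment number.

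Describe any species difference as one in constriction-induced backward crawling, since spontaneous speeds could differ.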